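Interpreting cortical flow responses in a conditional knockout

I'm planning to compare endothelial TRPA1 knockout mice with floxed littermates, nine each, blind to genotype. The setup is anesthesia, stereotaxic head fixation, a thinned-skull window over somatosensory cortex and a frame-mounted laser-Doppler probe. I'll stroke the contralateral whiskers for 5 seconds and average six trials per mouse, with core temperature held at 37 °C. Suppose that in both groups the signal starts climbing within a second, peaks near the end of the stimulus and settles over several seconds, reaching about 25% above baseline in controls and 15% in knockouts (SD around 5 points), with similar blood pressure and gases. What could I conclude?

Let's start with what the probe sees. Laser-Doppler responds to motion, so could stroking the whiskers shift the tissue and imitate flow? We'd need an artifact worth many percent of baseline that also differed by genotype. Here the head is fixed, the mouse is anesthetized and the probe is on the frame. Movement would also give abrupt jumps locked to the strokes, whereas we have a gradual rise and a decay lasting seconds after stroking stops. That is the shape of functional hyperemia, so we can set movement aside.

Could the circulation as a whole explain the gap? We'd need a consistent difference between groups, and with similar pressure and gases and controlled temperature, that is unlikely.

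Now we can size the effect. We have a 10-point difference with a standard error of about 2.4, giving a 95% interval of roughly 5 to 15 points.

So we can conclude that the knockouts have about 40% less whisker-evoked hyperemia relative to baseline, supporting a contribution of endothelial TRPA1 to neurovascular coupling under this anesthesia. A substantial response persists without it. These recordings don't tell us which vascular segment is responsible or whether absolute resting flow differs.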